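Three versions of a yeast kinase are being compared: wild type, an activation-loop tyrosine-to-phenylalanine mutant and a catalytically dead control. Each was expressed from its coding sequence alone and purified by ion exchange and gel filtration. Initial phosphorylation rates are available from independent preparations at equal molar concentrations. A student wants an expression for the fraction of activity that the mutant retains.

These proteins have never carried a tag. With fusions, a partner such as GST or MBP can affect mutant and wild type unequally, so its contribution need not cancel in a ratio. That contribution is absent here, and ordinary normalization applies.

Each measured rate is v = b + kE, where b is background, E is enzyme concentration and k is activity per enzyme. The dead control supplies b. Subtracting it and dividing cancels the shared E:

k(mutant) / k(wild type) = [v(mutant) − b] / [v(wild type) − b].

Report this fraction with its spread across preparations.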